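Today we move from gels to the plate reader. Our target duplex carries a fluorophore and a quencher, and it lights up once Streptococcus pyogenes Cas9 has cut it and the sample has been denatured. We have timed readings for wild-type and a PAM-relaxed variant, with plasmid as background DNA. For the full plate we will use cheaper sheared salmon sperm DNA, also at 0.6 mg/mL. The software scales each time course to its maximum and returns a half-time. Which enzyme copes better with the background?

Give each background DNA its own dilution series, from zero through 0.01 up to 0.6 mg/mL, and record plateau height alongside rate. Turn off that scaling and calibrate against uncut and fully cut standards. Why? Weight for weight, sheared genomic DNA can inhibit far more than plasmid. Wild-type may rise almost as promptly yet cut only about a fifth of the target in that burst, a loss that scaling erases. The relaxed variant may never leave baseline. Your own magnitudes may differ, so let the dilutions identify a dose where both enzymes give signal.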